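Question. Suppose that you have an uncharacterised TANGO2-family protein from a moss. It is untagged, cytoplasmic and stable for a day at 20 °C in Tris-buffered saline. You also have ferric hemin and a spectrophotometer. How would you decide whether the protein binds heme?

Model answer. An unfamiliar subject needs a yes-or-no verdict, and nobody knows its pace. Any stopping time taken from quick responders will count slow ones as failures. Some cattle bacteria, for example, are misclassified because their sulfide test, blank on day three, darkens only by day five.

The customary scan within an hour could likewise miss a real binder. This is only a suspicion for moss, but a bacterial relative can need over four hours to show heme's Soret peak, which comes sooner and grows larger with reductant.

I would mix protein and hemin at 10 µM each, with and without 5 mM fresh dithiothreitol, ageing hemin-only and protein-only controls alongside. Keeping everything dark at 20 °C, I would scan immediately, at 30 minutes and hourly for six hours. Only after subtracting the controls and looking for growth near 412 nm would I titrate or report no detectable binding.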